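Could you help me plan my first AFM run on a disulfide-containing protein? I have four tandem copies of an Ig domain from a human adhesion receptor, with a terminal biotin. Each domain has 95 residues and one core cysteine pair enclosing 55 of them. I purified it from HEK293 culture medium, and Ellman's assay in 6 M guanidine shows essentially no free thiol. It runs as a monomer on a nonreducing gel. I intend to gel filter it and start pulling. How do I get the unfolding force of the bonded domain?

Your plan is sound. Extra chemistry is needed when a folded domain is purified with its core cysteines reduced, as often happens after expression in bacterial cytoplasm. Such pairs resist peroxide alone and call for overnight treatment with 1 mM CuCl₂ plus 0.3% peroxide. Your protein passed through the secretory pathway, where disulfides form during folding, and it has no free thiols even when denatured. Its bonds are already there, so proceed as usual.

1. Gel filter into a neutral buffer without reductant, such as 10 mM HEPES at pH 7.2, 150 mM NaCl and 1 mM EDTA. Keep the monomer peak.
2. Work out the expected signal. At roughly 0.4 nm per residue, the 40 residues outside the loop provide 16 nm. Subtracting about 4 nm for the folded domain leaves a contour length increment near 12 nm. A domain lacking the bond would release another 22 nm, for about 34 nm.
3. Bind the protein sparsely to a streptavidin surface, rinse, and calibrate the cantilever.
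4. Pull at a fixed speed until the tether detaches. Keep single-molecule traces with up to four unfolding peaks and a high final detachment force, so that you do not overlook stronger domains.
5. Fit successive peaks with the worm-like chain model, and confirm that the increments cluster near your prediction. The calculation is approximate, so allow a few nanometers.
6. Collect the peak forces for those events, leaving out the detachment peak. Repeat with several cantilevers, and report the distribution together with the pulling speed.

An oxidation step would have nothing left to convert in this preparation, and it could damage the side chains whose packing you are trying to measure.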